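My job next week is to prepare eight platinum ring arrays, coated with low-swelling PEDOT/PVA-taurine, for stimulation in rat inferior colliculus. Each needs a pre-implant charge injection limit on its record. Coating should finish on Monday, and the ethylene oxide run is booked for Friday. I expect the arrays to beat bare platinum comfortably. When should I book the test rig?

I'll need it twice, and the later booking is the important one. This coating has a lower limit after drying and sterilisation, so an early reading alone could promise more charge than is safe. I can't substitute a quick charge storage capacity check, since that initially hides the loss.

I'll soak the arrays in buffered saline for 24 hours and measure the limit, impedance and storage capacity on Tuesday. Using balanced biphasic pulses of 100 microseconds per phase, I'll raise the current until the end-of-cathodic voltage, less the access voltage, reaches −0.6 V against Ag/AgCl. The limit is current × phase width ÷ geometric area.

That leaves more than the required 24 hours of drying before Friday. After aeration, I'll soak for 24 hours again, repeat everything and work out each array's after-to-before ratio from its site averages. Polarisation will still need checking in the rat, because saline can't settle tissue limits.

I'm booking the second session now, and its values will go on the records as the baselines.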